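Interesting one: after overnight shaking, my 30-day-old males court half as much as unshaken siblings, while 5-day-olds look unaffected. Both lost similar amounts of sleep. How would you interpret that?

My best guess is that older males are less resilient to sleep loss, but shaking could also just be harder on their bodies. The young males' result is unsurprising, since one 12 hour night often leaves morning courtship intact. They may also be courting near ceiling, hiding a deficit.

- To separate sleep loss from wear, give both ages the same total shaking in half the window, ending at the same time so neither group can recover. Check that less sleep is lost. If old males court just as poorly, suspect mechanical stress.
- Measure climbing and walking speed. Normal movement with reduced courtship points to motivation.
- Allow a day of recovery sleep. Restored courtship argues against lasting injury.
- If young controls score above about 0.8, retest with decapitated females or larger chambers, and compare latency.
- Before calling young males resistant, try 16 hours of shaking.

I'd start with the matched shaking control, using about 30 males per group, and test the age by treatment interaction directly.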